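It is easy to mistake a dormant darkling beetle for flightless when tossing it draws no response. Marooned on a wet tile, the same kind of beetle flies away, probably because it now has a reason to leave.

Grey mould invites a similar error. Mutants with weak antioxidant protection infect detached tomato leaves almost normally but struggle on attached bean leaves, where defences are possibly fiercer. Both negatives seem to come from tests lacking the circumstance that brings the trait out.

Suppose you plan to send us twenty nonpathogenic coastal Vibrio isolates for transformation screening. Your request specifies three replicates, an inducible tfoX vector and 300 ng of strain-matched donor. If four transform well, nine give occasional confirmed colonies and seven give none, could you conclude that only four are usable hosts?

Every isolate would face the same lone prompt, so any that needs more would be underrated. The vector is your toss or tomato leaf. What may be absent here is internal: QstR, a second competence regulator often governed by quorum sensing. Four could therefore be an undercount.

We recommend retesting the nine with qstR co-expressed downstream of tfoX, beside tfoX-only and empty-vector controls, before ordering dns nuclease deletions. Sparse evidence indicates that weak transformers can improve over 100-fold, probably because QstR was limiting. Don't expect the same for the strong four or the negative seven. Report those seven as below detection, meaning one divided by the viable cells screened, and include one strong isolate as the retest's control.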